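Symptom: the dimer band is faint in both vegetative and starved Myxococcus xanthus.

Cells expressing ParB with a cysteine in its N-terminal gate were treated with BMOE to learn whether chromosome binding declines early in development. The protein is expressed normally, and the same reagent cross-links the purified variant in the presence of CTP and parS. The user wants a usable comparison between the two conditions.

A faint dimer need not mean little binding. In Bacillus subtilis, much chromosome-associated ParB apparently has an open gate after CTP hydrolysis. Blocking hydrolysis strengthens the band but adds clamps closed off DNA. Your homolog needs separate testing, so measure association directly. Keep hydrolysis intact, perform anti-ParB ChIP-qPCR, and compare recovery relative to input at parS, its flanks and a distant locus. For relative totals, integrate background-subtracted ChIP-seq signal over the whole enriched region. Image the fraction of ParB in foci as a check, since strong localization alongside faint dimer exposes the mismatch.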